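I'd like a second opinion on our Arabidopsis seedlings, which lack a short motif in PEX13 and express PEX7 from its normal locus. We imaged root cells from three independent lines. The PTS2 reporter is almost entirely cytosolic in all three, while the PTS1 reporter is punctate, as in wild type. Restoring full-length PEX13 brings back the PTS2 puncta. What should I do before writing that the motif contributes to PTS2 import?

Quantify your images and write it up. Lowering PEX7 is useful when a mutant looks normal, because spare carrier may be hiding a defect. Your PTS2 reporter is already cytosolic at native expression, so depletion is unnecessary.

Outline peroxisomes using the PTS1 channel, subtract background, and calculate both reporters' organelle-to-cytosol ratios. Compare wild-type, mutant and rescued lines, treating seedlings as replicates. Selective PTS2 loss with rescue supports your conclusion. Leave the affected step open, since cargo images cannot distinguish poor carrier entry from failed recycling.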